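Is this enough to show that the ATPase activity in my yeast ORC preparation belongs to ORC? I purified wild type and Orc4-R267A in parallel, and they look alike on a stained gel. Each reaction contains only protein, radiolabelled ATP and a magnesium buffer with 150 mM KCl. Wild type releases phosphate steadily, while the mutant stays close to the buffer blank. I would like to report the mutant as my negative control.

Yes, that is an appropriate control. R267A causes trouble when an argument assumes that it occupies origins normally. In stringent gel shifts it lacks ATP-stimulated DNA binding, so a defect can be wrongly assigned to hydrolysis, and wild type with ATPγS is the better comparison. Your reactions contain no DNA, however, and your conclusion does not involve origin occupancy. You need only the mutant's inability to hydrolyse ATP.

Go ahead with the usual analysis. At each time point, calculate the fraction of ATP hydrolysed and subtract the buffer blank. Multiply by the starting amount of ATP, fit the linear part of the time course, and divide the slope by the amount of ORC. Report both proteins side by side, ideally from independent preparations.

A contaminating ATPase should be carried through both purifications to a similar extent and would be unaffected by a substitution in Orc4. Activity that disappears with the arginine finger can therefore reasonably be assigned to ORC.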